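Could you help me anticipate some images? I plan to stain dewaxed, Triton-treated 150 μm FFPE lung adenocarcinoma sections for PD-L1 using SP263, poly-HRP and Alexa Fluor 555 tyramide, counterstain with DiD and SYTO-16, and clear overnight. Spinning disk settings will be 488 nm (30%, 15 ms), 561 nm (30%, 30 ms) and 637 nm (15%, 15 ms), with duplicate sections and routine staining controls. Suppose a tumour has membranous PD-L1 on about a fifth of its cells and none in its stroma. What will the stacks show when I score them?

The detail that stands out is the combination of poly-HRP and tyramide with only a 30 ms exposure. Fixed lung does fluoresce by itself, particularly its elastin, collagen, red cells and macrophage pigment, and some of that emission falls in your 488 and 561 nm channels. To alter the score, however, it would have to approach the brightness of the stain and also outline tumour cells. Tyramide deposits many fluorophores for each bound antibody, so at exposures suited to that signal, native fluorescence should be faint. Its shapes are also different, being fibres, red cell discs and cytoplasmic granules. SYTO-16 in nuclei should likewise stand well above background, and DiD emits in the far red, where the tissue contributes little.

You should therefore see SYTO-16-labelled nuclei and DiD-labelled membranes marking out the tumour nests and stroma, with bright, complete or partial Alexa Fluor 555 rims around roughly one tumour cell in five. The remaining tumour cells and the stroma should be essentially dark in that channel, apart from an occasional dim fibre or red cell that also appears in your negative control.

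Count viable tumour cells with any convincing membrane staining and divide by all viable tumour cells. Individual planes will vary where positive cells cluster, but the duplicate stacks should give a tumour proportion score of about 20%, within the 1–49% category.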